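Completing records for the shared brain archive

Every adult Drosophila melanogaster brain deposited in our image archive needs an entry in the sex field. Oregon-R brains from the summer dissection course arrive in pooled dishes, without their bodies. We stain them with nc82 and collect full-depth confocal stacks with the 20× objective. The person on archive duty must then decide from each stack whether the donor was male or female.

1. Confirm that staining is even and the dorsal surface intact, because the decisive features lie in the protocerebrum. Each antibody needs two to three days at 4°C.
2. Study depth-matched slices from separate, sexed reference brains, because the features do not follow standard compartment boundaries.
3. Base your call on the ring encircling the mushroom body peduncle, the arch above the central complex, and the lateral junction connecting them. Then check the pars intercerebralis region at the dorsal midline. All are visibly larger in males without registration, making almost error-free calls possible.
4. Consult DA1 and the medial gamma lobe tips only afterward. Both are larger in males, but glomeruli alone may give only around 85% accuracy. Female-enlarged areas are too variable to help much.
5. Pass a blind test on fresh, sexed brains before entering records, because this approach has had little independent validation. If errors recur, check landmarks, dorsal damage and antibody penetration.
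6. Enter the result as anatomical sex, because appearance follows differentiation. A transformer mutant female, for example, would look male.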